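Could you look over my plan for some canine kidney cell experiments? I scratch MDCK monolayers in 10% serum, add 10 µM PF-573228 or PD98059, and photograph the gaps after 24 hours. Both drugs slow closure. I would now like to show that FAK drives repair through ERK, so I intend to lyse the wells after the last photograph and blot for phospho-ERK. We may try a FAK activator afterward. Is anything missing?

The main thing missing is an early harvest, along with room for ERK to move in either direction. The pathway diagram predicts a fall, and buffering by serum suggests little change. Yet in Caco-2 cells in serum, your dose of PF-573228 can raise phospho-ERK within an hour and roughly double it by a day, while FAK phosphorylation and migration decline. Results from other labs are mixed, with decreases or no change in other systems, so you need to establish the direction in MDCK monolayers.

1. Harvest at about one hour and at 24 hours, each with its own vehicle wells. Keep the dose, serum, matrix and confluence the same as in your scratches. PD98059 can suppress ERK early and then allow a rebound above baseline, so an endpoint blot could make it look inactive.

2. Probe every lysate for FAK-pY397, total FAK, phospho-ERK and total ERK. Blocking MEK can also activate FAK upstream.

3. For each kinase and time, calculate fold change as (phospho/total with drug) divided by (phospho/total with vehicle). Use two-sided tests, and set replicate numbers from a pilot, allowing for noisy late ERK readings.

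4. Decide whether PF-573228 worked from pY397. If that falls, the drug inhibited FAK, however strong the ERK band is.

5. If a response changes direction between harvests, add times such as 4, 8 and 16 hours and compare closure over those intervals. The delay under PD98059 may reflect only early blockade.

6. If ERK overshoots, run a dose series and try an unrelated inhibitor or knockdown. A rise that persists supports an on-target effect. Lost negative feedback is an untested explanation, and off-target activity is possible at 10 µM.

When you try the activator, use identical exposure schedules for blots and scratches, because a short pulse can leave ERK elevated the next day when continuous treatment does not.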